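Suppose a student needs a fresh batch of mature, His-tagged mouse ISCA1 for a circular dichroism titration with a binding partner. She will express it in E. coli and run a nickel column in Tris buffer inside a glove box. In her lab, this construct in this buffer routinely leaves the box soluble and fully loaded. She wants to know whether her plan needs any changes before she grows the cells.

**When would purifying ISCA1 in air help?**

It helps when the protein precipitates anaerobically, as His-tagged mouse ISCA1 can. Working in air can then supply soluble protein with a transferable [2Fe–2S] cluster.

**Does this student face that problem?**

No. Her construct and buffer already give soluble, fully loaded protein in the box, so she has no loss to prevent.

**How should she proceed?**

ISCA1 loading varies among laboratories, which makes her own lab's experience the best guide. She should purify anaerobically as planned, check the batch's spectrum and iron content, and begin the titration.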